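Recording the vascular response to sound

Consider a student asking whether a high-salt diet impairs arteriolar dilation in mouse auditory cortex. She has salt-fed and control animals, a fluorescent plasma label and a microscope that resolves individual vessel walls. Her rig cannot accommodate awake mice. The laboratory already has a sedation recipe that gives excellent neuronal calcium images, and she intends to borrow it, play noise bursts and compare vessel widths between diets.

A recipe that suits neurons may disable the vessels. Chlorprothixene, common in calcium imaging, can nearly eliminate evoked arteriolar dilation, possibly by blocking alpha-1 adrenergic receptors on smooth muscle. Wide-field calcium signals give little warning, and longer sounds do not restore the response. Both diets could then appear equally unresponsive.

The student should leave this drug out entirely and hold every mouse at about 1% isoflurane after a short induction. Although isoflurane is a vasodilator, it barely widens resting vessels at this concentration, and evoked dilation is typically later and larger than in wakefulness. Beyond about 1.5%, responses reportedly shrink.

She should let diameters settle, select arterioles of comparable size and depth, and play 2-second bursts of 80 dB white noise. Pilot recordings under anaesthesia tell her when to seek the peak. Percentage dilation of the averaged trace is 100 × (peak − baseline) / baseline.

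These effects rest on sparse evidence and vary between laboratories, so she must verify that controls dilate well beyond their fluctuations in silence. Questions about normal coupling still call for awake imaging.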